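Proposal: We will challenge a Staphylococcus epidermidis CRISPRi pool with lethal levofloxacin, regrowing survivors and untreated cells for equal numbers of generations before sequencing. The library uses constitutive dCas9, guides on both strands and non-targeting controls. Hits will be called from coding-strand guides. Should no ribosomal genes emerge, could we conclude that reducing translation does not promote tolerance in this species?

Review: Many readers will worry about DNA from dead cells, but your regrowth step dilutes it. My concern is the assumption that the weaker form of a treatment does nothing. A small remnant of activity can have large consequences in a process sensitive to it. Cells with supposedly dead calcium channels, for example, can keep generating calcium oscillations, probably on an influx too slight for the usual assay.

Here the remnant is repression by template-strand guides, and the sensitive process is ribosome production. Strong ribosomal guides will probably be gone before dosing, so your negative could merely reflect excluding the only informative strains left. In S. aureus, those mild knockdowns tend to withstand bactericidal antibiotics better. I suspect the same here, but it needs measuring.

Please analyze template-strand guides separately as partial loss-of-function alleles. Plot log2(stressed/untreated) by functional class against the non-targeting controls. Protection should appear as a positive ribosomal shift, which you should confirm by absolute colony counts. Even a flat result would be inconclusive until you test inducible knockdowns at about 50–90% of control fitness.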